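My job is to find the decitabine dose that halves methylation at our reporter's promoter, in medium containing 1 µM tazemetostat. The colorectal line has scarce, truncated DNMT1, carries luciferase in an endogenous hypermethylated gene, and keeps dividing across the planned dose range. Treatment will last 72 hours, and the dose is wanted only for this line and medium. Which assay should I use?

Decitabine needs DNA replication, but these cultures keep dividing, so that worry can go. More interesting is the cut-down protein, since weakening one function can weaken others built on the same framework. This DNMT1 probably recruits repressors poorly, and an EZH2 inhibitor such as tazemetostat can by itself raise a methylated reporter roughly tenfold or more without demethylating it.

That may well happen in my wells. It causes an error, though, only if expression and methylation are used as stand-ins for each other. I've been asked about methylation itself, in these exact conditions, and extra transcripts can't change how extracted DNA reads.

I'll use standard bisulfite amplicon sequencing on a triplicate decitabine series, average methylation across the promoter's CpGs, and interpolate the dose that gives half the value of the wells without decitabine.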